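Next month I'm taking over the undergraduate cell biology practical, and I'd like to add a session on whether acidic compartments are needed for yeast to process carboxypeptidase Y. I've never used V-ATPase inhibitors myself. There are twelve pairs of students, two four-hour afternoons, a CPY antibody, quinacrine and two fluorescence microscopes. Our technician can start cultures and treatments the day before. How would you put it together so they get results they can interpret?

I'd compare wild type with and without concanamycin A, alongside a vma2 deletion and a pep4 deletion as the unprocessed control. Use concanamycin because it works better than bafilomycin on intact yeast.

Have the technician grow cultures to mid-log phase in YPD buffered to pH 5, since vma mutants grow poorly near neutrality. Treat with 1 to 2 µM concanamycin or DMSO for about four hours, because existing mature CPY is stable and masks short treatments. Freeze pellets, and treat fresh cultures for 30 to 60 minutes for imaging.

- On afternoon one, students lyse pellets with 0.1 M NaOH followed by boiling in sample buffer, run 8% gels and transfer. The technician blocks the blots and adds primary antibody overnight.
- On afternoon two, they finish the blots and rotate through the microscopes in 20-minute slots. Stain just beforehand with 200 µM quinacrine at pH 7.6 for five minutes, wash cold and view with FITC filters.

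Mature CPY is about 61 kDa and its precursors are 67 and 69 kDa. Expect loss of vacuolar fluorescence with the drug and vma2 deletion, but substantial mature CPY with some precursor. The pep4 strain stays acidic but fails to process CPY, helping students distinguish "needed" from "helps".

Pilot it once and keep backup blots and images. Avoid ade2 strains, whose vacuoles autofluoresce.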